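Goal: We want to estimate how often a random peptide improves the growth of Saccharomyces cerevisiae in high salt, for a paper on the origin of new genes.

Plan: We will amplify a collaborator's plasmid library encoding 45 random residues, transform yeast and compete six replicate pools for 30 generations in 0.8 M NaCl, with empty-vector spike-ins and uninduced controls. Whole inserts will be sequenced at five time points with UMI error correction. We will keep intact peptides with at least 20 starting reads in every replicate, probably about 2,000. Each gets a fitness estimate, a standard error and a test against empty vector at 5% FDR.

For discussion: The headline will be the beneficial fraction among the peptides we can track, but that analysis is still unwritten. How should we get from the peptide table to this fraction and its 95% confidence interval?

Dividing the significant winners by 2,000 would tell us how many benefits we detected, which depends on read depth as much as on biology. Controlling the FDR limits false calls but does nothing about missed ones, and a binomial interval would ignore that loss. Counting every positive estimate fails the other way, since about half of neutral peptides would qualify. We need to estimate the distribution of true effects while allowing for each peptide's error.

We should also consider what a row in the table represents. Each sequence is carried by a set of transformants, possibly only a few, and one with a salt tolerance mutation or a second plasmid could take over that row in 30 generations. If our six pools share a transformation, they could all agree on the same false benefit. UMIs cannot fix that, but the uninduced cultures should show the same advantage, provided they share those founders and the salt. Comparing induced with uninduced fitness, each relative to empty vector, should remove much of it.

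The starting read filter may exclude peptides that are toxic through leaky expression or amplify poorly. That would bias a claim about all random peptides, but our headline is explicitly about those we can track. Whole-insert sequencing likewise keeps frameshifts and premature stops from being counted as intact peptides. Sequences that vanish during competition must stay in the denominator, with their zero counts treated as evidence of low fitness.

Different rows may also share an ancestor. We don't know this plasmid library's history, and copying errors or reused fragments could have left groups of almost identical peptides. Neither the read filter nor agreement among six pools would remove them, because they would be present from the start. Such a group amounts to roughly one trial of whether a random peptide helps, so counting all its members risks both a distorted fraction and false precision.

The sequences themselves can settle this. Independent peptides of this length should match at only a few positions, while relatives will match at nearly all. We should group them by single linkage on pairwise distance, confirming that the groups hold across a range of cutoffs, and keep the best measured member of each, chosen without looking at its effect. We can then estimate the distribution of induction-dependent effects from these representatives and their errors. Our headline will be the fraction of trackable families exceeding a preset benefit, with a 95% interval obtained by resampling families.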